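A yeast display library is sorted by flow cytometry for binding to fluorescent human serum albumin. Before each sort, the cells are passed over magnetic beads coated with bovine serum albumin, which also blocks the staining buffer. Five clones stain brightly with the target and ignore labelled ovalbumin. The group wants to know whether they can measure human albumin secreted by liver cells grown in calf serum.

A cell is collected whenever it escapes the beads and captures enough label. A clone recognising both albumins can do both, because beads may hide its epitope and soluble competition may be incomplete. Brightness therefore cannot establish selectivity, and neither can unrelated ovalbumin. The missing quantity is affinity for the blocker's homologue. Titrate each clone with purified bovine and human albumin, labelled alike, in albumin-free buffer. Fit both with signal = background + amplitude × c/(Kd + c), where c is albumin concentration. Calculate Kd(bovine)/Kd(human). A ratio near one means no discrimination, despite the depletion.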